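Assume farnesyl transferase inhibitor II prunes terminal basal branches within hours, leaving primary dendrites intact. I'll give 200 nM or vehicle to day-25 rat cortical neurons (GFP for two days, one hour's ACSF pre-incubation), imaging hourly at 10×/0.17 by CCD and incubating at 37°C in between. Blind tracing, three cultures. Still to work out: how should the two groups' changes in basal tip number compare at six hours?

Each terminal branch that disappears removes a tip, so the pruning you describe should register directly in your counts, even with every primary dendrite intact. A branch that only shortens keeps its tip, which makes terminal length a useful companion measurement from the same tracings.

The handling could cause some retraction by itself, through illumination, cooling and hours in ACSF. However, your vehicle neurons get the same treatment, so shared losses come out in the comparison. To hide the drug effect, handling would have to strip away most of the susceptible branches in controls, and to exaggerate it substantially, it would have to sensitise the cells to the drug. Seven brief, low-magnification exposures with recovery at 37°C are a mild regimen, and day-25 arbors are usually stable over this interval, so neither seems likely. Marked stress should also be evident as beading or retraction in the vehicle group.

Your objective is modest, resolving roughly 2 µm, so you may miss tiny stubs or merge closely apposed branches. But GFP-filled terminal dendrites are typically tens of micrometres long and can be detected even when their width is unresolved. Following each cell against its own baseline should reveal their loss.

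At six hours, you should see a net fall in basal tip number with the inhibitor, while vehicle neurons stay near baseline or lose only a few tips. Primary dendrite counts should hold steady in both. The drug group's change minus the vehicle group's change will be negative and is your estimate of pruning, though your assumption doesn't fix its size.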